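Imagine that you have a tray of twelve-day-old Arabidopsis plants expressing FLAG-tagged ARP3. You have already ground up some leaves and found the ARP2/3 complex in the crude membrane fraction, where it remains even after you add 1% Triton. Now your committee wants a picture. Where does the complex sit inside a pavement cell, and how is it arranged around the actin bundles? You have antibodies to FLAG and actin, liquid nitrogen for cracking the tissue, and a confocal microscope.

Your picture depends most on the first bath. If you go straight into aldehydes and then detergent, the complex can wash out, however stubborn it seemed in the centrifuge tube. Presumably aldehydes anchor it too slowly or incompletely. So we first tie it down with MBS, which links amines to thiols. You may be tempted to use saponin instead, but you would be relying on something untested.

Make PEM, which is 100 mM PIPES, 10 mM EGTA and 4 mM MgCl₂ at pH 6.9. Dissolve MBS in dry DMSO and dilute it immediately before use. Tris, glycine and thiols consume it, so keep them away.

Working at room temperature, soak leaf pieces for 20 minutes in PEM with 400 µM MBS and 0.05% Triton. Notice that there is no aldehyde yet. Next comes an hour in PEM with 200 µM MBS, 0.05% Triton, 2% fresh formaldehyde and 0.5% glutaraldehyde. Give two ten-minute washes in PEM with 0.05% Triton.

Blot the pieces, freeze them between slides in liquid nitrogen, and crack them between cold blocks. Now you can rock them gently for an hour in PBS with 0.1% Triton. Wash twice, five minutes each, in PBS with 0.05% Triton and 50 mM glycine. Leave both primaries on overnight at 4°C in that buffer, then wash, add fluorescent secondaries, wash again and mount.

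We have just one laboratory's qualitative account of this requirement, so include a batch without MBS and some untagged plants, all imaged identically. Actin without FLAG suggests extraction, while two blank channels suggest an uncracked cell.

Look for granular patches, nuclear signal and puncta roughly 0.4 to 4 µm across. Puncta on bundles do not prove nucleation. Stay with vacuolated pavement cells, since young trichomes stain unreliably, and check actin preservation before comparing genotypes. Finally, verify any organelle shapes in living cells.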